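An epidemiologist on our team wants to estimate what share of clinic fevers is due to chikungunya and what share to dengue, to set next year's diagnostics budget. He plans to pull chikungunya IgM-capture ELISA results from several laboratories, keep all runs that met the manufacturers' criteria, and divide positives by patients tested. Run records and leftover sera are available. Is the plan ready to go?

His estimate could badly understate chikungunya. Where kit controls give signal without antigen or detection antibody, a lot with weak detection antibody yields valid runs full of false negatives.

He should check that each run detected an independent, confirmed chikungunya IgM serum. As one serum can pass despite poor sensitivity, each lot must also have detected several known positives ranging from weak to strong. Where the records show both, he can count the negatives. Where either is missing or failed, he should have the leftover sera retested under those conditions before calculating the shares.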